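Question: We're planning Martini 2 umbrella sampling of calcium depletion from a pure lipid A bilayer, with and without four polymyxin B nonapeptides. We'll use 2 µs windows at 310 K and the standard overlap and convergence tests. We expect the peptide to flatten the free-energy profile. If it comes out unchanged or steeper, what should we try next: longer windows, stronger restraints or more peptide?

Best answer: All three assume that the two bilayers are in the same state at a given value of your coordinate. Removing a component from a densely packed layer can arrest its motion, though, and an additive can shift the point of arrest. The difference between profiles then mixes binding with a change of state.

This is a known behaviour of Martini 2 lipopolysaccharide membranes: taking calcium away can freeze sugars, ions and water, and colistin makes it happen at gentler depletion, which may invert the peptide's apparent effect. Your lipid lacks the core sugars and your peptide lacks the fatty tail, so for you it's only a suspicion. If it holds, adding peptide could make matters worse, and longer windows might simply stay frozen.

I'd go back to the trajectories before running more windows. For each, average the lateral densities of calcium, lipid headgroups and nearby water separately over the final microsecond. Pay most attention to water, which should blur if mobile and form crisp spots if frozen. Over that same stretch, measure phosphate root mean square fluctuations and compare them with an unbiased, peptide-free bilayer.

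If the peptide promotes freezing, spots and reduced fluctuations should appear together, at higher remaining calcium than in the control. In that case, confine your comparison to windows mobile in both systems, and test the sign atomistically with the same diagnostics.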